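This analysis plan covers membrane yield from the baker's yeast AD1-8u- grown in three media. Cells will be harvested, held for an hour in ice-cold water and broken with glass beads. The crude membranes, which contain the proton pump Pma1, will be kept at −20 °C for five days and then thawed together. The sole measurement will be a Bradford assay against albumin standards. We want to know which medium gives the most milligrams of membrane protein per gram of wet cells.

The usual approach is to freeze preparations and measure them together, and its flaw is that enzyme activity can be lost. In crude AD1-8u- membranes, an hour of ice-water starvation followed by −20 °C storage makes Pma1 undetectable in ATPase assays at pH 7.5. Our only readout, however, is total protein, which needs no active enzyme. We will therefore keep the schedule, read each thawed sample against the standards, multiply concentration by preparation volume and divide by wet cell mass. The media will be ranked on those yields.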